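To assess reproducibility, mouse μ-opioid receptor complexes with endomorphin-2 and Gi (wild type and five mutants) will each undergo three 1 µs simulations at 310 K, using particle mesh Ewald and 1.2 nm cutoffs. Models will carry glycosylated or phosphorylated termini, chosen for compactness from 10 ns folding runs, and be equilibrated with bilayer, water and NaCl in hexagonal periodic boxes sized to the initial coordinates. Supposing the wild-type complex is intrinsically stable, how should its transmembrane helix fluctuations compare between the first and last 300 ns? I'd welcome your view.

The transmembrane fluctuations should be similar in the two windows. After fitting to the helical core, I would expect Cα fluctuations of roughly 0.05–0.15 nm, higher at the helix ends. The first 300 ns may read slightly higher because it includes relaxation from the starting model, but a stable complex should show no systematic increase across the three replicates.

The feature that gives me pause is sizing the box around compact termini. Ten nanoseconds does not establish a stable fold, and these largely disordered, modified segments could well extend over a microsecond. They might then come within 1.2 nm of a periodic image, particularly the N-terminus approaching the image of Gi along the membrane normal.

To change this comparison, however, such a contact would have to persist and transmit appreciable force into the helical bundle. The termini are flexible tethers, while the helices are held by their own packing, the bilayer, the agonist and Gi. A box large enough for the heterotrimer also keeps neighbouring bundles well apart. Passing contacts would therefore mainly affect the tails, and the routine minimum image distance check matters chiefly for conclusions about those regions.

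Calculate fluctuations about each window's own average structure, excluding termini and loops from the fit. The early and late profiles should largely overlap, with differences comparable to those between replicates.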